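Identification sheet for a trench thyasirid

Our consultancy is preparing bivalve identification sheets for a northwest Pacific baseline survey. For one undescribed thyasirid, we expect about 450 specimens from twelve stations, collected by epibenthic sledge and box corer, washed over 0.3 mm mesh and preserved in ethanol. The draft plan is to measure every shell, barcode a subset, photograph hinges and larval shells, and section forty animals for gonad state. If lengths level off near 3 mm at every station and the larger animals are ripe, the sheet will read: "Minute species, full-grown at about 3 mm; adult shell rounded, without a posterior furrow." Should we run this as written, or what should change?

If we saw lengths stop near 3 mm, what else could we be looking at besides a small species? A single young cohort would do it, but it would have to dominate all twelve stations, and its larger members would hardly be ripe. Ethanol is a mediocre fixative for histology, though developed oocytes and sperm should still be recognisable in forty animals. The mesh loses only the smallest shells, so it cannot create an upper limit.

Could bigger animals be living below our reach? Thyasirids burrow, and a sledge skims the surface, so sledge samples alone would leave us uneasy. Our plan has assumed so far that the box cores catch whatever the sledge misses. For that to hold, large animals must both live within the depth we sieve and be common enough to turn up in a few small patches of mud. We know neither. Nor can we count on intermediate shells to warn us, since they too may be deep, scarce or clustered. The same equipment could give us the same false ceiling at all twelve stations.

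Would ripe gonads rescue the claim? Bivalves often keep growing long after they first breed, and a rounded shell can become angular or furrowed as it enlarges. Our sections and barcodes describe only what we caught. We cannot tell from them whether a larger stage exists; a trawl that dug deeply and brought up plenty of sediment would be a better test.

Let's run the work but replace the wording: "Up to about 3 mm in sledge and box-core samples, ripe at this size, rounded and without a posterior furrow. Larger animals with different shells may have been missed, and final size and form are unconfirmed."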